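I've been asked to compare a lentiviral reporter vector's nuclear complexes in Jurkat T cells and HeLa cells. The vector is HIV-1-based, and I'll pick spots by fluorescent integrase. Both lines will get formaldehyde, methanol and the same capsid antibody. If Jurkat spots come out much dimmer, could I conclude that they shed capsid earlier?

Overlooking capsid-negative spots isn't a danger, since I select on integrase. But I'm comparing binding in different molecular surroundings, and whichever target is more covered will seem scarcer. A purified dimer can fail to bind its partner until acid splits it, probably exposing a buried site.

Nuclear capsids are covered by CPSF6. Methanol or the competitor PF74 reveals them in HeLa, but SupT1 and primary CD4+ T cells need both. I suspect Jurkat does too, so dimness wouldn't establish shedding.

I'll pilot neither, each and both, using 15 µM PF74 for two hours before fixation and ten minutes of ice-cold methanol afterwards. Masked spots should brighten. Then I'll find the briefest effective pulse and check against DMSO for lost spots. PF74 can open and relocate capsids, so any measurements of integrity, DNA exposure or position will be made without it.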